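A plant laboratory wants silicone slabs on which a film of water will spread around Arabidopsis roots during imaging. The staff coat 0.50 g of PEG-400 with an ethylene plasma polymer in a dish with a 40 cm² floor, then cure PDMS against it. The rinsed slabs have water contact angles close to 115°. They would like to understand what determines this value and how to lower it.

The telling detail is half a gram on 40 cm². A mass m with density ρ occupies m/ρ, so over area A its depth in micrometres is h = 10,000 × m/(ρA). With ρ = 1.123 g/cm³, h is about 110 μm.

Surface treatment might seem independent of h, but the skin wrinkles. For a peak-to-valley height H, troughs descend about H/2, and touching the floor requires h ≤ H/2. Since H is roughly 40–100 μm, contact is lost above about 50 μm. The unsupported skin probably breaks and sinks, so the droplet meets plain silicone. This mechanism is inferred, and a depth series will check the limit locally.

Choosing h = 20–30 μm and rearranging gives m = ρAh/10,000, or about 0.09–0.13 g. To obtain it, activate the dish with Ar/O2 plasma, weigh it and flood it with 4 g of PEG. Drain it under vacuum, tilted 35° with the opening down, starting with an hour. Reweigh and adjust the time, then coat and cast once the skin is uniformly matte.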